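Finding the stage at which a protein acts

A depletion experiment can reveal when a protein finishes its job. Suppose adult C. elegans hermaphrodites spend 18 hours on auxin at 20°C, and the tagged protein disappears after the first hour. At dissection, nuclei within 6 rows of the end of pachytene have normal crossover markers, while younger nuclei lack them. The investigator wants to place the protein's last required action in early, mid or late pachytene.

The answer depends on where the boundary nuclei stood 17 hours earlier. Counting back one row per hour gives row 23, in early pachytene. However, nuclei slow as prophase advances, so this overstates their journey by about half.

Retrace the path one region at a time, using rows = local rate × hours. The last 12 rows are crossed at about 0.57 rows per hour, so going from row 6 back to row 12 uses 10.5 hours. Mid-pachytene, rows 12 to 20, is crossed at 0.79, so the remaining 6.5 hours add five rows. Only beyond row 20 would the early rate of 1.2 apply. The boundary nuclei were near row 17, and the protein is therefore needed into mid-pachytene.

Pachytene lengthens with age, so confirm the stage in age-matched gonads from both onset and dissection, and report fractional position against both lengths. The rates derive from limited data without auxin. To check them, photoconvert a narrow band of histone-Dendra2 in each region of depleted animals and divide its displacement by elapsed time.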